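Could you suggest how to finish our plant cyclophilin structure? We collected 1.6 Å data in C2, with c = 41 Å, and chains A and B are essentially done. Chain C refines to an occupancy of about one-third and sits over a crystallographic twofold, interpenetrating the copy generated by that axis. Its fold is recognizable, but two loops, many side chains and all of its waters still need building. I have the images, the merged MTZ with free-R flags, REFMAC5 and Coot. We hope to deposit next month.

Your map superimposes C on its mate at every contour, so you could easily give one the other's side chains or waters. I would rebuild it in a temporary ordered supercell.

1. Rule out twinning and wrong symmetry, and search the images for superlattice spots. Any of these needs different treatment.

2. Find the smallest cell that packs without clashes. Suppose that successive sites along c can hold C, its mate and a vacancy. Then use c′ = 123 Å, confirming that the C2 operators reproduce that arrangement.

3. Copy A and B by 41 and 82 Å along c. Include C once, where it avoids its mates. Set all occupancies to 1.

4. Run REINDEX with (h, k, 3l). Completeness will fall to one-third.

5. Extend the free-R flags to every supercell reflection, measured or not, preserving the existing assignments. Take most care here, because this makes REFMAC5 put calculated values into the missing 2mFo−DFc terms, which is what separates the molecules. A contour of 1.5σ will correspond to about 0.5σ in your old map.

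6. In Coot, correct C and one copy each of A and B, and add waters and ions. Every round, regenerate the translated copies and refine with NCS restraints.

7. Validate geometry and rotamers every round too. You have gained no observations, so built features will look too good and unbuilt ones too faint. Difference peaks will repeat every 41 Å, and you must assign each to a copy by chemistry and contacts.

8. Collapse to the measured cell and delete the duplicates. Leave A and B fully occupied, set C and its solvent to 0.33, and run REFMAC5 once against the original data.

9. Check R-free and the difference map against your starting point, since the approach has little track record. Deposit the collapsed model, describe the disorder, and supply the supercell model and map coefficients as supporting material.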